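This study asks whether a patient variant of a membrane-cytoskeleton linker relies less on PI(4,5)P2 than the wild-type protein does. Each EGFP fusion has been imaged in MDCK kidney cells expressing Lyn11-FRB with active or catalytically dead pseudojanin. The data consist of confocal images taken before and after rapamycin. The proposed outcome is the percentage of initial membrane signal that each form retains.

Percentage retention depends on how much protein was bound initially, and Lyn11-FRB can itself lower that amount. A variant displaced beforehand could thus appear resistant to depletion. Neither baseline normalization nor the dead enzyme, which shares the anchor, would expose this.

The first analysis will therefore use additional, untreated cultures expressing each form alone, with anchor, and with the whole system. Expression, total DNA and timing will be matched. We will compare unnormalized L = 100 × M/(M + C), where M and C are mean membrane and cytosolic intensities. Free EGFP will define retention after complete release as 100 × L(EGFP)/L(baseline).

Retention will be interpreted only where the anchor leaves L unchanged and well above EGFP. Otherwise, we will reduce the anchor and revalidate both localization and lipid reporter release. Interference is documented for only one protein and will not be presumed.

Weak responses will be retested without anchor after approximately 14 hours of constitutively active 5-phosphatase IV, against inactive enzyme and linker alone. Separate wells must show PI(4,5)P2 reporter loss and phosphatidylserine reporter retention. Active-specific loss will support dependence without establishing direct binding.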